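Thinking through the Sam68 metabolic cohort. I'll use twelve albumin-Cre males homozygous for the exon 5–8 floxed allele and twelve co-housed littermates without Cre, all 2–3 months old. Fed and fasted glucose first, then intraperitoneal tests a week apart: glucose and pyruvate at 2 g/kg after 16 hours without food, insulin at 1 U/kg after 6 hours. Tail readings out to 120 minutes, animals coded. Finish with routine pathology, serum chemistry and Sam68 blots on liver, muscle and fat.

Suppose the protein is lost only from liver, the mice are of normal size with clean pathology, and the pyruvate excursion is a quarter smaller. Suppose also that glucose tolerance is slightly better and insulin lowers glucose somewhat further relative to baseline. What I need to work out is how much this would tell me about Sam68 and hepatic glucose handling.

Loss of Sam68 from liver, with muscle and fat spared, places the origin of the phenotype in the liver. One question is whether it reflects faulty development rather than an adult function. Albumin-Cre begins acting around late gestation, but deletion builds over the first postnatal weeks, after the organ's basic structure has formed. A developmental defect would have to cut the pyruvate response by a quarter while leaving growth and pathology normal. Subtle adaptation remains possible, but a generally impaired liver is unlikely, particularly if serum chemistry is also normal.

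The more relevant limit is that a pyruvate excursion reflects both glucose production and clearance. Faster clearance could contribute, but if it explained the whole reduction, a more pronounced improvement in glucose tolerance would be expected. After 16 hours without food, glycogen is largely depleted and the response depends heavily on gluconeogenesis. A clear pyruvate effect with only slightly better glucose tolerance therefore fits reduced hepatic production.

Similarly, the deeper fall after insulin need not mean stronger insulin signalling. A liver that releases less glucose also opposes the fall less effectively, and different starting values can alter percentage responses. Either could account for a modest difference, so absolute readings and the first 30 minutes deserve attention. Neither undermines the pyruvate result.

Taken together, the findings would reasonably show that hepatocyte Sam68 supports normal glucose production, most likely by promoting gluconeogenesis, and that its loss modestly improves whole-body glucose tolerance and the glucose-lowering response to insulin. The cohort is suitable for that conclusion in young males. It would not establish a 25% fall in gluconeogenic flux or identify the mechanism. Glucose output and gluconeogenic gene expression in isolated hepatocytes would test the interpretation directly, while a tracer clamp would separate hepatic from peripheral insulin action.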